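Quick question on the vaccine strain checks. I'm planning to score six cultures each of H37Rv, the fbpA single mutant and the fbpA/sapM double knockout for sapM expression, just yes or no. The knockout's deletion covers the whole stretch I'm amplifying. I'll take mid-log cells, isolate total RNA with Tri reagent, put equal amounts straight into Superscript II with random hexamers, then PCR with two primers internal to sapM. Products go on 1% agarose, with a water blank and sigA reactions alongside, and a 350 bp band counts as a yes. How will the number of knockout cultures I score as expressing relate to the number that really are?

Let's start with what can make a 350 bp band. Tri reagent RNA usually carries some genomic DNA, and we have neither a DNase step nor a control without reverse transcriptase. Primers inside sapM give the same product from DNA and cDNA, and the water blank can't tell us which we amplified.

Does that error apply equally across our strains? It doesn't. H37Rv and the fbpA mutant carry sapM, so their DNA could give a yes without any transcript. In the knockout, the whole amplified stretch is gone, so neither its DNA nor its RNA supplies a template. However much of its own DNA we carry over, we won't get the sapM product.

We might also worry that a sigA band from DNA could hide failed reverse transcription. It could, but that would only change our knockout count if there were a real sapM transcript to miss, and the deletion excludes one spanning this region. A false yes would need something else, such as stray wild-type material or a nonspecific product of just the right size. Neither is likely with clean handling and a clean blank.

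So we should score zero of six knockout cultures as expressing, matching the true number of zero. The DNA problem affects only what we can claim for the other two strains. If we want their bands to demonstrate expression, we should treat the RNA with DNase and include reactions without reverse transcriptase.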